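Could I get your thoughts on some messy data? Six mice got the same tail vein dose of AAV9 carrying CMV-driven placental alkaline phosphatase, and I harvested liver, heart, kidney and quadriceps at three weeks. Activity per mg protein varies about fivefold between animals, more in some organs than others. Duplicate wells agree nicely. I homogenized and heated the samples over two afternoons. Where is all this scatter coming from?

My best bet is the tail vein injections. A partly missed vein is easy to overlook and can change the delivered dose severalfold. Since some organs vary more than others, processing or sampling probably adds to it. Your duplicates only clear the final pipetting and read.

Start by dividing each value by that organ's median and plotting on a log scale, with one line per mouse, marked by processing day and sex. A mouse that is low everywhere points to delivery. A split by afternoon points to preparation. Organs that jump around independently suggest sampling or uneven handling of tubes. If you used both sexes, expect higher liver expression in males.

Kidney may not follow the other organs, because it can retain high endogenous phosphatase activity even after proper heating. Count its signal as reporter only if it exceeds kidneys from several vehicle-treated mice and staining or reporter mRNA agrees.

For a day effect, suspect heating and extraction. Underheating leaves extra endogenous phosphatase, while overshooting costs you reporter. Rerun spare homogenates together, with equal volumes in a 65 °C water bath for an hour, alongside uninjected tissue. PLAP is GPI anchored and easily lost in the pellet, so keep the detergent and spin identical, and compare pellet and supernatant in a high and a low sample.

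Sampling matters most in quadriceps and kidney, where transduction is uneven. Powder the whole frozen organ and take a portion, or always use the same region.

The deciding test is vector genome qPCR on leftover tissue or uncleared homogenate. If activity tracks copies per diploid genome within an organ, the scatter arose in delivery or sampling, and you can report activity per copy. If copies are similar, look to the preparation. Should that check out too, an immune response to human PLAP or CMV silencing in liver could be developing at different rates by three weeks.

Next time, use one sex, warm the tails, dose by weight in about 100 µL, and note any resistance or blebs. Process everything together with a pooled control homogenate. If the injections remain erratic, retro-orbital dosing is usually easier to make consistent.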